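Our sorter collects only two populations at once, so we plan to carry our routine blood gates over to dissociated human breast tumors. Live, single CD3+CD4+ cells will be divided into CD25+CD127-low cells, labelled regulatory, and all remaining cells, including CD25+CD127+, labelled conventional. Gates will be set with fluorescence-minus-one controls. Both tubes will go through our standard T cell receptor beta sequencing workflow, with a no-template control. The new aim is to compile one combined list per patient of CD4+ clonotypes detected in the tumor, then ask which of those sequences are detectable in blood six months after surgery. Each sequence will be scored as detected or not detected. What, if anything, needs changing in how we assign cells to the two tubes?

Your blood gates may well mean something different in a tumor. Activated conventional cells can raise CD25 and lower CD127, placing them in the regulatory tube, while some regulatory cells may fall outside that gate. Fluorescence-minus-one controls define background staining and cannot resolve that biological overlap.

What you will finally record, though, is whether a receptor sequence appeared in either tube. A cell placed on the wrong side of the boundary carries the same sequence, and that sequence enters the same combined list. Even a clone split between the tubes becomes a single entry. Mislabelling would matter if you compared regulatory with conventional repertoires, but your stated aim never uses those labels.

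The more serious possibility would be a cell that reaches neither tube. Two narrow gates could discard activated CD25+CD127+ cells, and with them clones of real interest. You have explicitly included those cells and everything else remaining, so the two gates cover the whole live, single CD3+CD4+ population. For the same reason, any loss of CD25 or CD127 staining during dissociation would only move cells between tubes. Loss of CD4 staining would affect the parent gate, and no reassignment between the tubes would remedy it.

Could splitting itself hide a clone? A rare clone might be missed through limited cell recovery or sequencing depth, but moving the boundary would not systematically rescue it. Unequal depth per cell in the two tubes would distort pooled frequencies, which you aren't calculating. It can also affect which of the rarest sequences you see, as any finite sampling does, and your wording of detected or not detected respects that limit both in the tumor and in the later blood. As for false entries, stray cells crossing between a patient's two tubes add nothing foreign to the list, and your no-template control addresses reagent contamination.

Adding FOXP3 staining would require fixation and could cost you cells and nucleic acid quality, all to refine a distinction that disappears when you merge the results. Nothing needs changing in how you assign the cells, so sort as planned and combine the two tubes' sequences into one list per patient.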